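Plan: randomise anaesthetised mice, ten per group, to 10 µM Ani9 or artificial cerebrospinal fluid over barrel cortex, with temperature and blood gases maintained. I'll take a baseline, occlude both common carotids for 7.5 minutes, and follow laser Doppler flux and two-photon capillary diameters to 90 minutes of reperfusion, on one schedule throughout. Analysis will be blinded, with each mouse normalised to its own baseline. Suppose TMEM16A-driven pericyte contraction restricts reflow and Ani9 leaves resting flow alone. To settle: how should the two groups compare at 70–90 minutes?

I'll trace the mechanism first. Ischaemia raises pericyte calcium, which opens TMEM16A. Chloride leaves, the cell depolarises, and voltage-gated calcium entry reinforces contraction. If this keeps capillaries narrow after the carotids reopen, Ani9 should relieve part of the restriction. Because resistance rises steeply as a capillary narrows, and blood cells can stall there, a small difference in diameter can give a clear difference in flux.

I do wonder whether prolonged anaesthesia could shift flow enough to mimic a post-ischaemic deficit. Normalising to baseline would not remove such drift. However, the groups are randomised and share one schedule, with temperature and blood gases maintained, so drift should affect them similarly. To create or erase the group difference, it would have to act differently under Ani9 by about as much as the rescue itself. That seems unlikely for a local drug that leaves resting flow alone. Without time-matched shams I couldn't assign every part of the fall from baseline to the occlusion, but the treatment comparison holds.

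I also consider whether laser Doppler samples tissue deeper than topical Ani9 reaches. That would hide the effect only if most of the signal came from untreated vessels. The signal is weighted towards superficial cortex, where drug exposure is greatest, so I expect some dilution at most. The two-photon measurements will also report directly on those upper layers.

At 70–90 minutes, then, I expect the Ani9 group to have higher baseline-normalised flux and wider capillaries than the vehicle group, with the clearest diameter difference at pericyte cell bodies. Vehicle mice should remain below baseline with persistent narrowing, while Ani9 mice should sit closer to their starting values. Recovery may be incomplete, because leukocyte plugging, swelling and contraction independent of TMEM16A can remain, so the supposition fixes the direction of the difference but not its size.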